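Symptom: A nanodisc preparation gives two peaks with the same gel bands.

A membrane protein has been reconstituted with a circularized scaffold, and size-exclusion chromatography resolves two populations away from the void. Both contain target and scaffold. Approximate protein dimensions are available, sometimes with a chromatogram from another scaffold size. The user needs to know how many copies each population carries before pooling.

Collect the peaks separately and measure occupancy in each by counting copies in cryo-EM class averages. Cross-check with calibrated densitometry, doubling the target-to-scaffold molar ratio to obtain copies per disc.

Elution position can mislead because added protein replaces lipid inside a belt of fixed length. Two-copy discs may consequently emerge after one-copy discs, or together with one-copy discs built from a smaller scaffold. Never borrow an assignment from a different scaffold, and check reference discs for shrinkage.

For an interim label, subtract 2 nm from the disc diameter. If the copies side by side reach that width, expect a lipid-poor oval. Estimate the remaining lipids as N = 2(A − nP)/0.6, where A is the enclosed area, n is the copy number, and P is the footprint including any pore, with areas in nm². When another copy removes much of the lipid and barely protrudes, tentatively give the later peak the higher count.

How widely this reversal occurs is unknown. Large soluble domains, roomy or expandable discs, and aggregates may follow the conventional order.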